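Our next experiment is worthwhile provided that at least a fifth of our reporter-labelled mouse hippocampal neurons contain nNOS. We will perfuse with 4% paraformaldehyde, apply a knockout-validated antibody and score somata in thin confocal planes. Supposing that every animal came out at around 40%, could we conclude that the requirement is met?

You would be inferring presence from binding, and binding misses sites that are shielded. Some antibody fragments leave an assembled viral surface protein unbound, probably because neighbouring subunits are in the way. Your fixative probably shields nNOS too, which is why estimating the full fraction calls for brief 1% paraformaldehyde.

For that to mislead you, however, the missed cells would have to change the decision. You are asking only whether a minimum is exceeded. Masking removes positives, so recovering them would put you further above the threshold.

Yes, you could. Keep the 4% protocol, calculate the double-positive percentage for each animal, and report that at least about 40% contain nNOS under the stated fixation.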